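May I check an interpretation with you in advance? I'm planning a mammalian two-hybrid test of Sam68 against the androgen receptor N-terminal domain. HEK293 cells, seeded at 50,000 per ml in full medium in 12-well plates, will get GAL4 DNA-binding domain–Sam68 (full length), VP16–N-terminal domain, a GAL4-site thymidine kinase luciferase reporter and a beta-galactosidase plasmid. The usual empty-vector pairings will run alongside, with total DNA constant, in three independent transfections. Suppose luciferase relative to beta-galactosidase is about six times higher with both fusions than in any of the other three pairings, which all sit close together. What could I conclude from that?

The reporter should rise when GAL4–Sam68, bound at the promoter, recruits the VP16 fusion. One alternative is that either fusion activates it alone, which deserves thought because the androgen receptor N-terminal domain contains a strong activation function. That domain still needs bringing to the promoter, however, and both single-fusion pairings sit close to the double-empty control. Independent effects that small cannot plausibly combine to give sixfold.

Steroids in full medium are also an unlikely explanation, since this receptor fragment lacks the ligand-binding domain and all pairings share the medium.

A more relevant limit is that Sam68 binds RNA and many nuclear proteins, so an endogenous partner could bridge the two fusions. This is plausible and restricts claims about direct contact, although it would still represent an association.

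The result would therefore be a positive two-hybrid test, supporting the conclusion that full-length Sam68 associates with the androgen receptor N-terminal domain in HEK293 nuclei, without requiring the receptor's DNA-binding or ligand-binding domains. The sixfold value is not a measure of affinity. Direct binding would need testing with purified proteins, and association at natural expression levels would need an approach such as endogenous co-immunoprecipitation.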